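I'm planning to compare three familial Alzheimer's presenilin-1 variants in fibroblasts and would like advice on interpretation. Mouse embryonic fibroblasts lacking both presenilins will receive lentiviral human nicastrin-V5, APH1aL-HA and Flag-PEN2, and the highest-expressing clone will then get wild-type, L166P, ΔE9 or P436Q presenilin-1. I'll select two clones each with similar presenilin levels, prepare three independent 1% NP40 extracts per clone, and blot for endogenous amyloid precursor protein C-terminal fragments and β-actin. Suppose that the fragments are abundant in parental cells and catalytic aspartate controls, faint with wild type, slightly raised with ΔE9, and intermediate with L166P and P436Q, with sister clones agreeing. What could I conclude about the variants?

These fragments are direct γ-secretase substrates, so their accumulation points to reduced cleavage. Your pattern suggests that all three variants retain activity, with ΔE9 mildly impaired and L166P and P436Q more so.

Could the overexpressed, tagged partners be creating those differences? They would have to affect the mutants selectively, since every line descends from the same partner-expressing clone and receives a similar amount of presenilin. Wild type clears the fragments in that background and the aspartate controls do not, so the tagged subunits support an active, presenilin-dependent enzyme. Abundant partners also make it unlikely that any variant is short of assembly components. They might shift absolute activity, but there is little reason to expect them to generate this ranking, and agreement between sister clones argues against clonal accidents.

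The straightforward reading holds. In these cells, all three variants cause a partial loss of γ-secretase cleavage of amyloid precursor protein fragments, with activity ranking wild type > ΔE9 > L166P ≈ P436Q > catalytically dead controls.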